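Seeing a cell gain buoyant mass faster as it enters mitosis, a hasty reader would credit the whole increase to biosynthesis. But mitotic cells also swell, possibly taking up ions that register as mass. Weighing them with swelling inhibited, and protein synthesis unchanged, gives a better estimate.

Protein recovered after ultraviolet crosslinking to RNA invites a similar mistake. The complexes bring free protein with them, so comparison with a separately extracted, unirradiated sample exaggerates binding. Mixing isotope-labelled irradiated and unirradiated cells before extraction gives both the same background.

In each case, a side effect accompanies the process of interest and is missing from the obvious baseline.

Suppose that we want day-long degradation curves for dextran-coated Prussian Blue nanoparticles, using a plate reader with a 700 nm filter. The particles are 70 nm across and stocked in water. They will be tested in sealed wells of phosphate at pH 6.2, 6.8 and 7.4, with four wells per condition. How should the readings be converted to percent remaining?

The treatment meant to cause loss might also alter the signal of whatever survives, and an untreated baseline would merge the two. Raising pH corresponds to entering mitosis or crosslinking, and an immediate optical change to swelling or stray protein. Normalizing to water would probably overstate degradation, most at the highest pH.

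Albumin-coated particles are known to behave this way: transfer from water to pH 7.4 reversibly blue-shifts their band and lowers it about 20% within seconds, without destroying them. For the dextran formulation, check by restoring a freshly mixed aliquot to the stock's pH. After volume correction, a reversible drop should disappear.

As with the pooled extraction, let the reference share the side effect. Blank each buffer at assay temperature, and start only as many wells as can be read within a minute of mixing. Confirm that pH holds, and calculate 100 × A(t)/A(0), taking A(0) from that same well in its own buffer.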